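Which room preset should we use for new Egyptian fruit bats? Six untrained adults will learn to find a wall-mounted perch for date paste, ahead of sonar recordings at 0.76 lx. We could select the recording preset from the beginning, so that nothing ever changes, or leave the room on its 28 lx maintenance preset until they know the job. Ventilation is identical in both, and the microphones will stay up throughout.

Best answer: Keeping everything constant is attractive, but it assumes that a learner needs no more than an expert does. An expert brings a stored picture of the surroundings and needs only enough input to stay oriented. A learner has to assemble that picture, and may get nowhere on the same input.

For your bats, the missing input on the recording preset is probably a good view, because their eyes cover distances that their clicks don't. That explanation is unproven and the evidence is modest, but I would plan on few or none qualifying within about 100 trials each. You would lose the recording time and might reject perfectly good animals.

Use the maintenance preset first. Naive Egyptian fruit bats may fail to learn a perch at 0.76 lx even though they can land on it there once it is familiar.

Let them explore at 28 lx until they find the food, then release them from different places until each lands on 80% of trials for two days in a row. Switch to the recording preset with the perch exactly where it was, since even a 15 cm shift can hurt dim landings. Count successes that follow circling. If a bat stalls, extra lit practice is sensible, though untested. Begin collecting data from each animal only when it has repeated its two days at 80% in the dim room.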